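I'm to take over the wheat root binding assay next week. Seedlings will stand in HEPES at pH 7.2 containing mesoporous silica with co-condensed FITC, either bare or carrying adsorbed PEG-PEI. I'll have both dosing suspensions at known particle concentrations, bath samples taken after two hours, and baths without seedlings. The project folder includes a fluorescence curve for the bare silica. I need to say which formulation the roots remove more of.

First I need to know how much light a milligram of each formulation gives. Adsorbed PEG-PEI makes this silica about 5 to 20 times dimmer in this buffer, although its positive surface might have led me to expect brighter fluorescein. With the folder's curve, even an untouched coated suspension would seem to have lost most of its particles.

The essential thing is therefore a separate curve for each formulation. A borrowed correction factor won't do, as dimming can differ severalfold at the same polymer loading.

1. I'll record each formulation's brightness at 1 mg/ml in 25 mM HEPES, pH 7.2, exciting at 488 nm and taking the emission peak.
2. I'll save some of each dosing suspension and serially dilute it in the bath medium. Particle-free medium will be my blank.
3. I'll add 50 µl of 10 M NaOH to 450 µl of every sample, standard and blank, giving 1 M, and rock them overnight to dissolve the silica. This hasn't been shown to make bare and coated signals equal, so I'll still need both curves.
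4. I'll read everything in one session at 490 nm excitation and 520 nm emission.
5. I'll fit each curve against the concentrations before NaOH addition, then calculate each sample as (signal − blank)/slope with its own formulation's slope.
6. I'll calculate the fraction removed as 1 − (concentration with roots/concentration without roots), correcting for any difference in final bath volume.

I don't have to settle whether the coating suppresses the dye's light or the coating process removes dye. Standards from the dosing suspension account for either.

Before any seedlings go in, I'll set aside and label an aliquot of each suspension for its curve.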